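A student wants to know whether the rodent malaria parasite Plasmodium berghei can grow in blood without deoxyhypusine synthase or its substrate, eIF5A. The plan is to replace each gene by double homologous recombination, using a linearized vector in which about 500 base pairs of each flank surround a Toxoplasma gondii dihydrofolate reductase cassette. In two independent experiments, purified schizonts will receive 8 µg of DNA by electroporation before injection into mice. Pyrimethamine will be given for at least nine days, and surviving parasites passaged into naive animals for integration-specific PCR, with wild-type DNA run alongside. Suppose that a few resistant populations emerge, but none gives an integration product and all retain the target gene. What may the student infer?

Let's follow the DNA. It enters a small fraction of parasites, where it can be lost, persist as an episome, integrate elsewhere or replace the target. Episomes, stray integration or spontaneous resistance can all give us survivors that retain the gene. Correct replacements reach our PCR only if they keep multiplying through selection and passage, so both dead and very slow knockouts get left behind.

Could the loci simply resist recombination? We would need that to happen at two separate genes, both expected to be active in blood stages, in a parasite that integrates linear DNA readily. That is unlikely. Arms of 500 base pairs are workable, though inefficient enough that two attempts could miss. We should also remember that wild-type DNA cannot show that the integration primers work, although retention of the gene independently argues against a successful knockout taking over.

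We can therefore infer that both genes are probably essential, or very important, for blood-stage growth, as their conserved role in translation would predict. Failure to recover mutants is not proof. To strengthen it, we would target each locus with a function-preserving construct, or delete it while supplying a second copy. Conditional depletion would then show directly whether growth stops.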